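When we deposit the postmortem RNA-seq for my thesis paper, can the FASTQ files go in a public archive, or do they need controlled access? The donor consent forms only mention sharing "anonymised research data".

Plan on controlled access. RNA-seq reads contain enough genetic variants to identify a donor and reveal information about living relatives, so removing names doesn't make FASTQ or BAM files anonymous. Consent to share "anonymised research data" is unlikely to cover open release.

The usual solution is to split the deposit. Put the raw reads and detailed donor metadata in EGA, or dbGaP if the work is NIH funded, where researchers apply and sign a data use agreement. Put the gene-level counts and minimal metadata somewhere open, such as GEO, BioStudies or Zenodo, and tell the curators that the reads are held separately for privacy. Journals routinely accept this. For the open part, use fresh sample codes in place of brain bank IDs, remove dates, group ages of 90 and over, and leave out rare diagnoses or mutations that could single someone out.

Before uploading anything, send the consent wording and this plan to the brain bank and your ethics or research governance office, and get their answer in writing. Because the forms don't mention genetic data, they need to confirm that even controlled sharing is covered. Check the material transfer agreement too, since some banks specify a repository or insist on approving requests themselves. You will see other postmortem datasets openly available in SRA, but their consent terms may differ from yours.

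If archiving the reads is refused, ask whether the ethics committee can approve it with next-of-kin consent. Failing that, publish the counts, direct requests to the bank and explain the restriction to the editor at submission.

Start now, as the agreements can take weeks to months and journals often want an accession number before acceptance. EGA also needs a data access committee, so name your PI or an institutional one that will still be answering requests after you graduate.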